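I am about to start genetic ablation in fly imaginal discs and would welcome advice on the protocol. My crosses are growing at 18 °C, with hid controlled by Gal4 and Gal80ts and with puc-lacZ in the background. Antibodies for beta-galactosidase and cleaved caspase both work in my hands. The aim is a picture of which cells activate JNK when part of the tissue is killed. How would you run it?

Give the larvae 6 h at 30 °C, then 6 h back at 18 °C, and fix. This aims for the interval when lacZ has accumulated and dying cells still hold it. Skipping recovery shows little induction, whereas heating overnight drains the signal from dying cells and makes survivors seem uniquely responsive. Include end-of-pulse discs and shifted no-hid controls. Treat the hours as provisional and let the staining guide you. Add recovery time if you see caspase alone, and reduce heating if abundant death leaves only survivors labeled.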